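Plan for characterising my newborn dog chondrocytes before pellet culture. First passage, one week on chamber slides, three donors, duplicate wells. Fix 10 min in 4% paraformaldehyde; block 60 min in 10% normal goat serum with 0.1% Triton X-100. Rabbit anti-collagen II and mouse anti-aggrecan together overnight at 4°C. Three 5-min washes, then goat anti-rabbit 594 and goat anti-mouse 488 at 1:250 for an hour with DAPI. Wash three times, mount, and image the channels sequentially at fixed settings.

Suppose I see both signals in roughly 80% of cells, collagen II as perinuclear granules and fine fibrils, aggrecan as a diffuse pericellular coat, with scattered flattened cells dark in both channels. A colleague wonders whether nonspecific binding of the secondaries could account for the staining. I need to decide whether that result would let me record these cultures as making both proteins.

Secondary antibodies can stick to fixed cells, and the protocol has no well without primaries to measure this directly. To change the conclusion, however, such binding would have to generate most of the signal in one or both channels, including its spatial pattern.

That is unlikely here. Both secondaries are goat antibodies, applied at an ordinary dilution after a goat serum block, so nonspecific sticking should give broadly similar haze in both channels across most cells. Instead, one channel shows perinuclear granules and fibrils, as expected for procollagen in the secretory pathway and assembled collagen outside, while the other shows the pericellular coat expected of aggrecan. The dark cells received the same reagents in the same wells. Their thinness could reduce background somewhat, but flattening with loss of both markers is just what early dedifferentiation produces, and thickness cannot explain two different patterns.

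A secondary recognising the wrong primary, or bleed-through between channels, would copy one pattern into the other. The distinct distributions and sequential imaging argue against either being a substantial contribution.

The result would therefore support recording these cultures as making both collagen II and aggrecan, with roughly 80% of cells positive by immunofluorescence at first passage. That is a plausible figure for newborn chondrocytes after brief expansion, and the flattened negative minority is probably dedifferentiated or fibroblastic. A secondary-only well would be an inexpensive way to document background, but the interpretation and the move to pellet culture need not wait for it.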